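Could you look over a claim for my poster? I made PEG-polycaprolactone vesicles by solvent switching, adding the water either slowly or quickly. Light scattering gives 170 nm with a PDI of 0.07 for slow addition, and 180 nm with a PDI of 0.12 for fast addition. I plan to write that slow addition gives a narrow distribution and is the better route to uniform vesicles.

That caption could praise the broader sample. PDI is sensitive to aggregates and underweights small particles, so 0.07 establishes neither narrowness nor an advantage over 0.12. Its square root is not a dependable width either.

Look for mixed morphologies in both samples by transmission electron microscopy. Next, fit their small-angle X-ray scattering with a vesicle model, including instrumental smearing, and compare the radius standard deviation divided by the mean. About 15% counts as relatively narrow. If the poster is due first, print the diameters and PDIs and state that the ranking is unresolved.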